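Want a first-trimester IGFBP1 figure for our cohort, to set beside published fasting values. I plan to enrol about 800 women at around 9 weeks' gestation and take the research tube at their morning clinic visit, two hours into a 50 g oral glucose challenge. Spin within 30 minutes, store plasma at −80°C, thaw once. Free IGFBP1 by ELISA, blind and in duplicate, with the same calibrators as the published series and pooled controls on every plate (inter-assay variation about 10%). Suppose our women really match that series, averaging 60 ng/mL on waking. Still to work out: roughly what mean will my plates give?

Circulating IGFBP1 comes largely from the liver, where insulin rapidly shuts down its transcription. The protein clears quickly, so plasma levels peak after the overnight fast and fall once insulin rises, with a short lag and then a halving time of roughly one to two hours. Decidua also makes it in pregnancy, but maternal levels still respond to insulin.

Does the drink have time to matter? At 30–60 minutes the fall would be modest. My tube comes at two hours, well after the insulin peak, and 50 g of glucose is ample stimulus. IGFBP1 will still be suppressed even if glucose is back near baseline. The normal morning decline, and any breakfast, push the same way.

So expect a mean of roughly 30–40 ng/mL, about a third to a half below the true waking value of 60. This is only an estimate, since suppression varies with insulin secretion and sensitivity. Matching calibrators, duplicates and 800 women will just measure the lower value precisely, and 10% inter-assay variation is small beside the shift. Set against the published series, our cohort would falsely look low, and perhaps insulin resistant.

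Change the protocol to draw the research tube before the drink, after an overnight fast, as early as possible. That should give something near 60 ng/mL. If the timing can't move, report the result as post-load IGFBP1 and drop the fasting comparison.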